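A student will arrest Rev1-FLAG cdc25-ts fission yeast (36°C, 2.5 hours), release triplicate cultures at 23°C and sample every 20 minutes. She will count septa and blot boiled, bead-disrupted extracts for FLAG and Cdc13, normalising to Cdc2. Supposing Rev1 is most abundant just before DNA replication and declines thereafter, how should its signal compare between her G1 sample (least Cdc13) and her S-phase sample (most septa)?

The main thing to consider is whether her two markers pick out different stages. Fission yeast has a very short G1 and replicates its DNA before the daughters separate, so peak septation is a reasonable marker for S phase. Cdc13 is destroyed in anaphase, before the septum forms, so its fall marks late mitosis and G1.

With 20-minute sampling, those stages could blur, particularly as Cdc13 stays low into early S phase. To erase the difference, though, the two samples would have to coincide or contain similar mixtures of cells. A cdc25 release usually gives good synchrony, and at 23°C the gap from anaphase to peak septation is roughly 20 to 40 minutes, or one to two samples. Overlap is therefore more likely to soften the contrast than reverse it. If Cdc13 is equally low at adjacent times, she should use the one preceding the septation peak.

Normalisation could mislead if Cdc2 cycled along with its cyclin, but its abundance stays essentially constant while its activity oscillates. Boiling the extracts also limits degradation during preparation.

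She should see a higher Rev1-FLAG/Cdc2 signal in the low-Cdc13 G1 sample and a lower signal at peak septation. Expect some Rev1 to remain in the S-phase sample, and the measured drop to understate the change within individual cells.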